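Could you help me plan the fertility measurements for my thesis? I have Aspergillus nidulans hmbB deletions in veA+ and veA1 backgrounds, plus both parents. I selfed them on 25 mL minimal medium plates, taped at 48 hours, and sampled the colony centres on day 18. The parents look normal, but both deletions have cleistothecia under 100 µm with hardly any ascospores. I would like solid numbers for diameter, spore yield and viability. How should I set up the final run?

The size and contents of an hmbB mutant's cleistothecia depend strongly on how the plate is aerated. Taped plates and ordinary unsealed ones both give tiny, nearly empty bodies, whereas deep, unsealed agar allows some to reach normal size. Your parents tolerate either closure, so they can look perfect while you underestimate mutant yield by a factor of hundreds.

1. For all four strains, pour 40–45 mL per 9 cm dish. Add complete medium to your design, since that is where this is known to work.
2. Inoculate with room for free colony edges, and pair each deletion with its veA-matched parent.
3. Keep these plates lidded but never sealed, at 37 °C in total darkness. Avoid airtight containers and check for drying.
4. Set up taped and ordinary-depth unsealed plates for comparison.
5. Reserve separate dishes for weeks two, four and six. Large mutant bodies fill slowly, from roughly a thousand spores to roughly a hundred thousand, while viability slides from about one in a hundred to essentially none. Make week four your main harvest.
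6. Pick from the perimeter, because sampling the centre misses the few normal-sized bodies. Score large and miniature classes separately, noting how common each is.
7. Clean at least ten cleistothecia, then measure, crush and count each individually. Confirm spores microscopically, as defective bodies contain misleading reddish granules.
8. Plate 100,000 or more mutant spores, pooling if needed. Percentage viability is 100 × colonies / ascospores plated.
9. Confirm that the parents give bodies of about 180–300 µm, with 100,000 to a million spores, roughly 30% viable.
10. Report agar volume, closure, age and sampling position with every value.

Don't expect this to restore normal viability. The supporting evidence is sparse and the role of oxygen is an inference, so use your comparison plates to confirm the effect, and adjust the volume if your dishes require it.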